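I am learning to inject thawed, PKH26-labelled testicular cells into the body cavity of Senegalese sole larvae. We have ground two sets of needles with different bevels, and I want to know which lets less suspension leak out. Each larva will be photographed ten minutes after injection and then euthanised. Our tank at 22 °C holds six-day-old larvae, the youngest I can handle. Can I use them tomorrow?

Yes, use the larvae you have. Recipient stage matters when donor cells must colonise the gonad over the following weeks. For that purpose you would wait for the onset of metamorphosis, around day 10 at 22 °C, because younger sole incorporate cells much less often. Your measurement ends ten minutes after injection, so colonisation plays no part in it.

Assign larvae from the same tank randomly to the two bevels, keep the injected volume constant, and alternate needles as you work. Then compare the proportions that retain the labelled suspension.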